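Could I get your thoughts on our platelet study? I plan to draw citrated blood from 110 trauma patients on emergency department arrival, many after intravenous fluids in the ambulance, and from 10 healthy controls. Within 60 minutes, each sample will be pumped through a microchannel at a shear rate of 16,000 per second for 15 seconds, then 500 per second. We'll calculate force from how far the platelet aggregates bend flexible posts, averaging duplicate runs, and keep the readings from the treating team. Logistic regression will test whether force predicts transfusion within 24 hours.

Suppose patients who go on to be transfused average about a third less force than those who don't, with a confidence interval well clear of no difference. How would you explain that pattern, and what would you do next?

Let's begin with what the posts report, which is how many platelets accumulate and how hard each pulls. Severe injury and shock can impair platelet activation and contraction, and those same patients are the likeliest to need blood.

We should weigh ambulance fluids, because sicker patients receive more and diluted blood builds smaller aggregates. Roughly, 0.5 to 1 litre of crystalloid added to 5 litres of blood dilutes it by 9 to 17% at first, falling to perhaps 3 to 6% after redistribution. What matters is the difference between groups. An extra half litre to a litre in transfused patients might give 5 to 10% more dilution, even allowing for blood loss. If force scales roughly with platelet concentration, a one-third drop needs about 2.5 extra litres retained in the circulation. Falling haematocrit steepens the response by reducing platelet delivery to the wall, but dilution still looks like a partial contributor.

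Could the readings themselves drive transfusion? We've closed that route by keeping them from the treating team.

So we'd read this as a real association, most likely reflecting trauma-induced platelet dysfunction, without concluding that weak platelets caused the bleeding. Next we'd check that it persists after accounting for fluid volume, platelet count, haematocrit and antiplatelet drugs, and whether force adds to blood pressure and base deficit. With perhaps 20 to 40 transfused patients, each model can support only a few predictors. We'd then fix a threshold and validate it in a larger, independent cohort.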